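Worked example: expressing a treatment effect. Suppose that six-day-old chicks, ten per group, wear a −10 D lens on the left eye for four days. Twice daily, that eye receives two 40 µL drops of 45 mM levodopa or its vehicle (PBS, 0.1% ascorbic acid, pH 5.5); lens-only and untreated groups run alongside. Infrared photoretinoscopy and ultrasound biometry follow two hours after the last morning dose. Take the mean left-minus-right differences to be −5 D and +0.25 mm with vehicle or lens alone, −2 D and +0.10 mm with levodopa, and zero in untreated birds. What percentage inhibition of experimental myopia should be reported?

Let's start with what each instrument sees. Photoretinoscopy responds to the mismatch between the eye's optical power and its length, so a flatter cornea or weaker crystalline lens could make an eye look less myopic without slowing its growth. Ultrasound times echoes from tissue boundaries, which gives us a largely independent check.

Suppose levodopa did nothing to growth and the drops merely changed the optics. We would need 3 D of lost power, and we would still see about +0.25 mm of elongation. Instead we see +0.10 mm. We can also compare the ratios: 5 D over 0.25 mm is 20 D per millimetre, and the rescued 3 D over 0.15 mm is again 20 D per millimetre, a reasonable figure for a young chick. Length accounts for the refractive change, leaving little for the cornea or lens to explain. Vehicle matches lens alone, so wetting, acidity, ascorbate and handling are not contributing appreciably either.

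Could the last dose have briefly thickened the choroid, pushing the retina forward? That would affect both refraction and length measured to the retina. But we would need about 150 µm, a very large change for two hours after eye drops, and nothing here points to it. Stating which echo defines axial length is enough for this calculation, while a specific claim about scleral growth would need the scleral boundary.

Since untreated birds sit at zero, we take the vehicle group as the full induced effect. Refraction gives (5 − 2)/5, or 60%, and length gives (0.25 − 0.10)/0.25, also 60%. We report that topical levodopa inhibited lens-induced myopia and excess axial elongation by 60% relative to vehicle over four days, alongside the absolute differences of 3 D and 0.15 mm.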